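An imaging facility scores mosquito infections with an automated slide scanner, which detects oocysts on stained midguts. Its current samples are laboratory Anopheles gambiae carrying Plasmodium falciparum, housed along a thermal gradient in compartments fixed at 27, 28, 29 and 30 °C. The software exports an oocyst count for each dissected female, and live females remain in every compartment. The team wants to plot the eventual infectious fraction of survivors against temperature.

Question 1. If the scanner never misses an oocyst, can its prevalence be plotted as the infectious fraction?

Answer. That works only at the moderate end, where almost every carrier becomes gland-positive. Above 28 °C, infections increasingly fail after establishment, perhaps because oocysts are cleared or never burst. Even perfect counting cannot reveal that later loss.

Question 2. Suppose half the midguts at 30 °C were positive. What should the team predict?

Answer. They should multiply prevalence by conversion, the chance that a carrier ever develops gland sporozoites. At a steady 30 °C this is around one seventh, giving about 7% infectious. Early losses are not counted twice, because conversion applies only to females that already have oocysts. Both factors contribute uncertainty, and the borrowed one is thinly supported.

Question 3. How can they measure conversion without confusing it with speed?

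Answer. They should examine glands from 10–60 females per compartment daily, favoring larger samples at the hot end. Prevalence that is still climbing indicates delay. Once it flattens, dividing it by that compartment's oocyst prevalence estimates conversion.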